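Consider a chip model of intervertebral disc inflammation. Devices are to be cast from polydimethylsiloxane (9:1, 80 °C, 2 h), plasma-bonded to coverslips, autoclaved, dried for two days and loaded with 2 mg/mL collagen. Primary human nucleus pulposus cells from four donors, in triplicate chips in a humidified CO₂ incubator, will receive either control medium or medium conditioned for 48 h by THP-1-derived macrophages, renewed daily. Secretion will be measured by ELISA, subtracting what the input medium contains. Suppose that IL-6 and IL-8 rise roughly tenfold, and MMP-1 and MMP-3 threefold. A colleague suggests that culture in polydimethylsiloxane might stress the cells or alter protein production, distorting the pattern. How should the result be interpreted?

Each protein begins with synthesis in the nucleus pulposus cells, which is where the colleague's concern applies. Polydimethylsiloxane can leach uncured oligomers and absorb small hydrophobic molecules, but this material is cured, autoclaved and gas-permeable, and the medium is renewed daily in a humidified incubator. Both arms share the same device. Background stress might raise baseline secretion and trim the fold changes, but to create this pattern it would have to act severalfold more strongly in one arm. That is unlikely, whereas macrophage IL-1β and TNF are well-established inducers of all four proteins.

Once secreted, the proteins must cross the collagen and pass the channel walls. They are too large to partition into bulk silicone, although some will adsorb to its surface. Some IL-8 and MMP-1 may remain bound to matrix, and some protein will be degraded or taken up. Proportional losses cancel in each protein's ratio. Saturable binding could inflate a ratio by taking a larger share from controls, but it would have to hide about two-thirds of control output to explain even the threefold rise. That is implausible once medium proteins have coated the surfaces and the gel has equilibrated over daily changes.

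The collected medium also contains protein made by the macrophages, potentially including abundant IL-8. Subtracting the input accounts for this, and any input lost within the chip makes the calculated secretion too low. A large input would reduce precision, but would not systematically generate an increase.

The result should be read as a real inflammatory and catabolic response to macrophage-conditioned medium, with roughly tenfold more IL-6 and IL-8 and threefold more MMP-1 and MMP-3 released. The MMP values describe protein abundance, since ELISAs generally include inactive forms. Exact magnitudes may differ in other culture formats, but the silicone gives no good reason to discount the pattern.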